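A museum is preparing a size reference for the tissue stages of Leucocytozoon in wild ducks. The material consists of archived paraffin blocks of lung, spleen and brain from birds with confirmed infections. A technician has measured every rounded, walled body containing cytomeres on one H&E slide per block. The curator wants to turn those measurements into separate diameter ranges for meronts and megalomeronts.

A diameter describes whatever the wall encloses, so begin with where walls come from. A megalomeront grows within one host cell, whose nucleus swells into a central body, and acquires a capsule. Alternatively, many meronts, usually below 50 µm apiece, fill a vessel and borrow its wall. Either can yield a 300 µm circle of cytomeres. Sorting by size would therefore put vessel widths into the megalomeront range.

The two origins predict different boundaries. A vessel has smooth muscle or pericytes, so stain an adjacent section for alpha-smooth muscle actin. It also has a lining, carries blood and branches, so look for inner host cells, erythrocytes behind an unbroken wall, and offshoots. Capsules may contain actin-positive myofibroblasts, and torn ones let blood in, so require both labeling and anatomy.

List bodies meeting that requirement separately as cluster diameters. Admit to the megalomeront range only single enlarged cells with a central body, and leave the remainder unstaged. This reasoning draws on scant owl material, so check the stain on normal duck vessels and verify each assignment at additional levels.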